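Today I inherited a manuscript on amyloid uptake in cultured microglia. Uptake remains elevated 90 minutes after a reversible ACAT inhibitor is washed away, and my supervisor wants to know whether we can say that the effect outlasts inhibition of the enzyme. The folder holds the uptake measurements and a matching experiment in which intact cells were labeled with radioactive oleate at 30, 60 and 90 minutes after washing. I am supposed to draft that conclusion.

The obvious move is to call the enzyme recovered once oleate labeling reaches vehicle, but a partly inhibited enzyme can reach that level too. Cholesterol collects around ACAT during treatment and inflates esterification afterward. I could end up claiming a lasting effect while the drug is still acting.

I therefore need activity at equal, excess cholesterol. I will harvest treated and vehicle wells before washing and at each time, using buffer with 2.5% CHAPS and 1 M KCl. Each 10 µL of lysate goes into 100 µL of micelles made from 11.1 mM phosphatidylcholine, 9.3 mM taurocholate and 1.8 mM cholesterol. Five minutes on ice are followed by ten at 37°C with about 10 nmol labeled oleoyl-CoA on albumin. I will then count the TLC-purified ester, subtract blanks and compare rates per milligram.

Unwashed cells must show dose-dependent inhibition, or dilution could be mimicking recovery. I will write that uptake outlasts inhibition only if this control passes and lysate activity has returned to vehicle by 90 minutes.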